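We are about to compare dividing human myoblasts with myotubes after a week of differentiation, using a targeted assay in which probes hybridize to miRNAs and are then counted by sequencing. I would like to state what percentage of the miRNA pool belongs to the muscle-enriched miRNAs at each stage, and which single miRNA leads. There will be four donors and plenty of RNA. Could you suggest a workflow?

Build in a test of whether the assay sees the miRNAs that muscle should contain. If it overlooks a major one, your muscle percentage will be too low and every detected miRNA's share too high. An unexplained gap of this kind is known for miR-124 on the nCounter human v1 kit, in one iPS line early in neuronal induction. Your chemistry and cells differ, so take that as grounds for checking.

First, list the expected miRNAs for both stages, including miR-1, miR-133a and miR-206, and freeze an aliquot from each donor and stage. Compare the list with the probe content and the raw reads. Select any absent or near-background entries for qPCR. Choosing by expectation matters most, because validation of the highest reads only revisits what the assay already sees.

Second, pick two or more anchors with strong signals on both platforms. Measure anchors and targets in the frozen aliquots, with no-reverse-transcriptase controls. Regard a target detected by qPCR alone as present.

Third, normalize the reads to the assay's positive controls, and compare stage-to-stage changes with ΔΔCq using a reference such as 5S rRNA. Consistent changes vouch for trends, though a fixed bias would pass this test and still distort percentages.

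Fourth, for each missed target, sample and anchor, compute anchor reads × 2^(anchor Cq − target Cq). A target crossing threshold three cycles before an anchor would thus receive eight times its reads. That treats amplification as doubling and assay and anchor probe responses as comparable, which needs checking in your system. Insert the average, show the range across anchors, and recalculate totals, percentages and ranks.

Finally, since you want a percentage and a leader, calibrate those targets and anchors with synthetic RNA standard curves. Use the calibrated ratios in place of the power of two, and try the ranking with one anchor at a time.

Keep the ordinary reads for miRNAs that the assay tracks or that prove scarce, and publish any abundant missed one as a clearly marked qPCR-derived estimate.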